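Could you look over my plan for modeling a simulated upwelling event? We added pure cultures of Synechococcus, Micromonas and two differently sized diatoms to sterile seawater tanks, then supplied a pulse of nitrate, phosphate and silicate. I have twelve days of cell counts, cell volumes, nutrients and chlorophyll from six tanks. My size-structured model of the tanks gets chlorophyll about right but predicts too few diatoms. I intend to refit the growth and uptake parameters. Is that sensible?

Your tanks contain pure algal cultures in sterile water, so nothing is grazing them. That decides where to look.

In models with several sizes of grazer, missing diatoms alongside believable chlorophyll can point to a low-prey refuge shared by all the grazers. It tends to shelter the smallest cells, and one would try feeding thresholds that increase with grazer volume before touching growth. Without grazers, that mechanism cannot operate, and your refit is the right next step.

1. Convert counts and volumes to carbon, and confirm that each modeled population starts at its measured biomass.
2. Set light, temperature and initial nutrients to the tank values.
3. Estimate each alga's maximum growth rate from the slope of log abundance against time during nutrient-replete growth.
4. Fit uptake parameters to nutrient drawdown and biomass together, paying attention to the diatoms' silicate requirement.
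5. Use four tanks for fitting and predict the remaining two.

Judge the result by the four separate population curves, since quite different mixtures can contain the same amount of chlorophyll.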